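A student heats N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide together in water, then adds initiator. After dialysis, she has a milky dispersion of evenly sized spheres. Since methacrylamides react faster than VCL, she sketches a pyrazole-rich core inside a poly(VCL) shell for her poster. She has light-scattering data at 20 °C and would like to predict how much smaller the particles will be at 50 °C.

Such spheres form when growing chains become insoluble and gather into particles, which can happen whether or not VCL takes part.

**1. How much shrinkage should she predict?**

She should predict little or none. At this loading, a fast, short-spacer comonomer can form nearly pure particles that never gain a shell. Hydrophobic pyrazoles beside the backbone may keep VCL out, although that explanation is unproven.

**2. How can she learn what she made?**

She should weigh dried product (m grams) and benzyl benzoate into deuterated chloroform for proton NMR. An isolated pyrazole signal gives comonomer moles as n = n_standard × (I/H)/(I_standard/H_standard), with integrals I and proton counts H. For comonomer molar mass M, and ignoring crosslinker, VCL moles are v = (m − nM)/139.2. A fraction n/(n + v) near one, missing poly(VCL) peaks and unchanged size on warming indicate exclusion.

**3. What would get VCL into the particles?**

Her best option is a long-spacer pyrazole methacrylate. Otherwise, lowering the loading or adding comonomer about three minutes after initiation lessens enrichment, but composition still needs measuring.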